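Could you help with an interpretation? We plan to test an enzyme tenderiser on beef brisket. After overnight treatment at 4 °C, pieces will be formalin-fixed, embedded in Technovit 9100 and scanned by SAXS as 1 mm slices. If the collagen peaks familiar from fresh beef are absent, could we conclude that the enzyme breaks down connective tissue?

Your enzyme is only one of several treatments separating those slices from fresh beef. Preparation can itself reshape a specimen, reproducibly enough to resemble a real effect. Sturgeon sperm heads, for example, swell in Diff-Quik stain even after fixation, for unknown reasons, so their measured size partly reflects the staining.

For you, the step after fixation is embedding, and you could credit its effects to a useless tenderiser. Technovit 9100 can leave bovine muscle with no collagen peaks at all, while both myofilament peaks persist at about 1.4 times native q. The evidence is limited and the mechanism unexplained. Surviving muscle peaks wouldn't vouch for the tougher collagen, and neither would an ethanol-only control.

So absence wouldn't support your conclusion. Compare treated and untreated pieces in formalin alone, with a fresh reference, and fit collagen's fifth and sixth orders. If you need resin, first scan untreated tissue just before and after embedding, and proceed only if summed meridional profiles retain the 64–67 nm repeat.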